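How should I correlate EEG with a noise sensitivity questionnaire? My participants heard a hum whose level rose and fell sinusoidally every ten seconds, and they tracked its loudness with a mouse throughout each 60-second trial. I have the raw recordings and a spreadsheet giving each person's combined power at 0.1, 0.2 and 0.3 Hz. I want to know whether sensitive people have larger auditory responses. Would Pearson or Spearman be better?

Rebuild the EEG column before choosing. Tracking such a slow stimulus can itself produce power at 0.2 and 0.3 Hz while leaving 0.1 Hz much the same. Either coefficient could end up relating your questionnaire to how people perform the mouse task. Your default should be 0.1 Hz only, and you need to establish that a response exists there.

1. Return to the raw data, with a high-pass no higher than about 0.02 Hz. Use an average reference and fix a cluster beforehand, such as Cz and its neighbors.
2. Look for deflections lasting 0.5 to 2 seconds as the hum grows. Repeated every cycle, they can create a spectral peak without any slow oscillation.
3. Remove them the same way throughout. Smooth each trial, s0, with a 0.5-second moving mean to make s1. Run a 2-second median filter and then a Gaussian with a 1-second full width at half maximum over s1 to make s2. Keep s0 − s1 + s2. Adjust the windows to your deflections, staying well under ten seconds.
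4. Fourier transform each full trial without padding and average log power over trials, giving L. Each person's score is L(0.1) − [L(0.0833) + L(0.1167)]/2.
5. From the trial phases φ at 0.1 Hz, compute coherence as |mean(exp(iφ))|.
6. Record the same hum without tracking, and compare conditions at each frequency. Admit a harmonic only if it persists, taking its value from those runs. If you cannot record again, present harmonics separately as possibly task-related and label the fundamental provisional.
7. Correlate only if scores exceed zero across participants and coherence exceeds a random-phase null. Spearman is then sensible for an ordinal questionnaire.

With sound, nothing reliable may remain after cleaning. In that case, report this and skip the correlation, without falling back on harmonics. The evidence is limited, so your hum might yield a response, but these scores are not validated measures of hearing sensitivity.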